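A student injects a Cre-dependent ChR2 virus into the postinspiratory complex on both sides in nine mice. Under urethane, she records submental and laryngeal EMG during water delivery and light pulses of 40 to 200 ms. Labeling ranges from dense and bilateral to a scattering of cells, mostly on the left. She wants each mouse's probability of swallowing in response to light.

**1. What should she expect from the sparsely labeled mice?**

A silent submental channel seems likely, but sparse, uneven expression can activate both muscle groups in reversed order. The laryngeal burst peaks first, and activity stays within the pulse and lengthens with it. Counting every paired burst would inflate swallow probability.

**2. How should she score the trials?**

She should compute lag as laryngeal minus submental peak time, and regress burst duration on pulse duration for each mouse and pattern. Swallows have a positive lag, as water trials should confirm, outlast short pulses, and have a slope near zero. Clear paired bursts with a negative lag and positive slope are atypical mixed responses. Mainly laryngeal bursts that track the pulse are laryngeal activation, and the fourth category is no response. Ambiguous trials get flagged.

**3. Can she blame atypical responses on the leftward labeling?**

She cannot, because low count and asymmetry coincide here, and evidence for the pattern is thin. She should count each side blind to the EMG, relate responses to both measures, and report atypical mice separately.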